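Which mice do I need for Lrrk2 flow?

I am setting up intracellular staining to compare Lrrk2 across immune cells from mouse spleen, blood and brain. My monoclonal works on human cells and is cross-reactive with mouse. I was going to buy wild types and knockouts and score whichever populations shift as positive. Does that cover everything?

You could end up scoring expressing cells as negative. Mouse macrophages grown in culture have around 80% less LRRK2 than human ones, so your wild types may never shift, and shopping for clones may not help.

Alongside the knockouts, buy JAX 012466, a BAC transgenic whose native promoter drives unmutated mouse Lrrk2 to roughly human levels in macrophages. Measure those, subtract the matching knockout median for each population, and call the result overexpression. This isn't widely validated, so try spleen first, adding nontransgenic littermates to see whether endogenous protein shows.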